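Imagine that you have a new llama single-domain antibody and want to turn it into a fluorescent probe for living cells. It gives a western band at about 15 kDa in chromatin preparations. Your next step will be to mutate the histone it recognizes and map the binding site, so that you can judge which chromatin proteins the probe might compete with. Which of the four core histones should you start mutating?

Most of us would run four histones in four lanes, reasoning that SDS leaves only single chains to recognize. But that panel can come back empty with the right proteins on it. Chromatibody gives a histone-sized band and needs H2A and H2B together, a requirement that is reproducible in ELISA.

So add the assembled heterodimer, match the amounts, and include your chromatin sample. Without assembled dimer, try an equimolar mixture under your original gel conditions. If only the pair lights up, do an overlay, soaking each blotted histone in its soluble partner before probing. Then compare subunits and complexes by ELISA, coating at 10 µg/ml.

Is that extra lane certain to catch a dimer binder? No. What we know of the blot effect comes from one nanobody and images nobody has quantified, and a fresh mixture might not perform like assembled dimer.

If everything purified is blank, then, go to a native binding assay. If one histone reacts, mutate that one. If overlay and ELISA confirm the pair, make your mutations in both histones and test them as dimers.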